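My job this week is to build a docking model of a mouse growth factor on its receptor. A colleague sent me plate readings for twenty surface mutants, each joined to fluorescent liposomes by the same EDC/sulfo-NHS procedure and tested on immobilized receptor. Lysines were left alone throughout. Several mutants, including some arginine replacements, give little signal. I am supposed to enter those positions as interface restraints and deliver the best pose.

Every restraint will assert that a residue touches the receptor, and these readings can't support that yet. A mutation can leave all the lysines intact and still spoil the conjugate, probably by lowering attachment or turning the binding face toward the membrane. Docking would then pull the wrong patch into the interface.

Before modeling, I'll ask for the dim mutants and the parent to be remade with one shared terminal Avi-tag, clear of the likely interface. They need BirA biotinylation, thorough removal of free biotin, and a gel shift confirming labeling. We'll titrate them onto a single neutravidin liposome preparation and compare at matched molar loading, at or below the peak, alongside blocker-only wells. BLI on uncoupled protein would also settle it.

Meanwhile, polyclonal antibody capture of the existing conjugates can flag poor loading, although good capture wouldn't exclude misorientation. The evidence for this artifact comes from one protein family, so I can't guess how many entries are affected. Only losses that survive retesting will become candidate restraints, and those still need a folding check.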